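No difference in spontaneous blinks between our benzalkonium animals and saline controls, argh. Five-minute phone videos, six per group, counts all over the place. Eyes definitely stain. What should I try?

Try measuring eye opening and evoked blinks instead. Spontaneous blinks are infrequent in rodents and guinea pigs and very sensitive to arousal, so five minutes with six animals could easily miss a real effect.

1. Rescore your existing videos blind. Take about ten frames with the animal awake and the eye squarely in view, and divide lid gap by eye width. A squinting animal may blink no more than a control.
2. Reduce the recording noise. Habituate for three days, allow ten minutes to settle, then film for 15 minutes at 60 frames per second or more. Fix the lighting, airflow and time of day, and record before any drops or staining, since benzalkonium itself stings.
3. Apply 5 microliters of hypertonic saline, starting around 2 to 5%, and count blinks and wipes for two minutes. Compare with isotonic saline, and pilot a strength that barely bothers controls.
4. Check filament sensitivity. Benzalkonium can numb a cornea that stains heavily. In guinea pigs on 0.2% plus scopolamine, numbness around day 10 tends to become hypersensitivity by day 21, so keep dosing, watch for ulcers and retest then. For other species or regimens, follow sensitivity for at least three weeks, including early time points, or try a lower concentration.

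Have two people count the same few clips, too. Disagreement means the scoring rule needs tightening, while agreement points to the animals or conditions. Next time, collect individual baselines and allow about ten per group. If every measure stays flat, you may have surface damage without measurable pain at this time point.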